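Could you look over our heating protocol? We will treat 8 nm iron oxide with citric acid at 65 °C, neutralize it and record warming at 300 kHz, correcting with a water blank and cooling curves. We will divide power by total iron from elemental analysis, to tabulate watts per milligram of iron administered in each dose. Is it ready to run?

Stray heat from the coil is the usual objection, but your water blank covers that.

I did pause at the denominator, because a total exaggerates any single component that it is taken to represent. Body scans, for instance, overstate fat in germ-free mice by including some gut contents. Warm citric acid can similarly leave about half the iron as complexes and fragments that barely heat, so total iron overstates magnetic mass and makes the particles look weak. Rating the particles themselves would require magnetometry.

That error, however, needs the total to stand in for a part. You want heat per milligram administered, and every form of iron in the syringe belongs to that dose. Run the protocol as written, divide corrected power by the total iron in the heated sample, and report it on that basis with field amplitude and frequency.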